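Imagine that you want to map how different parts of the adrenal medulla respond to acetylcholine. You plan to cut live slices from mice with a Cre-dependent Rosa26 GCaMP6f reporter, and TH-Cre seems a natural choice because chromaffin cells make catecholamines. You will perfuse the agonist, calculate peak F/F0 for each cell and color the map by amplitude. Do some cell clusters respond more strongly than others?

Choose Sox10-Cre, Jax 25807, for this map, and confirm which cells you are recording. With this reporter it labels essentially all chromaffin cells, whereas TH-Cre leaves a patchwork that is already visible in adrenal sections.

Missing cells are only part of the trouble. In short-term cultures stimulated with the nicotinic agonist DMPP, barely fluorescent TH-Cre cells give a peak F/F0 seven- to eightfold smaller than bright cells, with nearly identical timing. Sox10-Cre cultures give consistently large responses. The link between dimness and small ratios hasn't been established in live slices or with acetylcholine, so take the culture advice as your starting point and check it in tissue.

Why might dividing by baseline fail? The division cancels expression only when the indicator supplies most of that baseline. Suppose a cell has one unit of indicator signal that rises to fifteen, plus nine units of autofluorescence. You measure 24 divided by 10, or 2.4. That is one possible account of the dim cells. They might instead have less calcium at rest and a smaller rise.

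Here is how to proceed. First, stain for GFP and tyrosine hydroxylase to check coverage and identity, because Sox10-Cre also labels glia, and slices contain them. Second, image at identical settings and comparable depths, and plot amplitude against resting brightness. Third, if the two go together, or if you inherit TH-Cre recordings, report counts, amplitudes and kinetics separately for high and low basal fluorescence.

Finally, if a weak cluster is also dim, record it alongside bright cells and saturate with ionomycin and high calcium. Subtract the signal of reporter-negative cells from every value, and divide each agonist peak by its maximum. A much lower maximum with a similar fraction points to weak expression.

Make your map with Sox10-Cre, and check the indicator in any dim cluster before calling it less responsive.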